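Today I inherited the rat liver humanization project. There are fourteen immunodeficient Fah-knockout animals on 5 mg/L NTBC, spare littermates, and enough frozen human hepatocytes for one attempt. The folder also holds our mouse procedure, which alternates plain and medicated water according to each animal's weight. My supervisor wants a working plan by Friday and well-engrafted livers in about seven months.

A quick copy of the mouse procedure would treat steady weight as proof that the liver is coping. In rats, ALT and AST can soar without a matching drop on the scales, so I could lose most recipients before the graft grows. Could I just leave a little drug in the water? That would only postpone death unless I also limited the exposure time.

So I need a calendar. I'll give retrorsine, 30 mg/kg intraperitoneally, a fortnight before surgery to hold back host hepatocytes. A week before surgery, I'll start the repeating cycle of seven days at 0.2 mg/L and four at 5 mg/L. Each rat gets 2.5 million cells by the portal vein, and I'll follow human albumin.

Weekend cover matters, because routinely slipping to nine days could cost me half the rats. Staff may rescue early or apply humane endpoints, but may never postpone a bottle change.

These numbers aren't widely validated. I'll cycle some spare littermates first and look at survival, enzymes and fibrosis before thawing anything.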